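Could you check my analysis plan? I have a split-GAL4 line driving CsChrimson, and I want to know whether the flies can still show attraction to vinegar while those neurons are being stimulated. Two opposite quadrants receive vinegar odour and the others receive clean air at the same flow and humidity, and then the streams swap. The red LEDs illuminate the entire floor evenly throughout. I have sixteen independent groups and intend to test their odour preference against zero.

Your test against zero suits this question. Zero becomes unsafe when flies choose between lit and dark quadrants, because empty split-GAL4 flies carrying the effector can be attracted to red light. In that design, an apparently indifferent line may be avoiding activation, and you need the matched empty driver as the reference. Your whole floor is lit evenly, so a liking for light cannot favour either choice.

Calculate (flies in vinegar − flies in air) / total flies over a fixed window at the end of each odour period. Average the two periods to cancel positional preference, leaving sixteen values. Plot them to check for strong skew or outliers, then run your one-sample t test with fifteen degrees of freedom. The 95% confidence interval is the mean ± 2.13 × s/4, where s is the standard deviation across groups.

If that interval is above zero, report that the flies prefer vinegar to air during illumination. Whether stimulation changes the strength of that preference is a separate question that would need comparison groups.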